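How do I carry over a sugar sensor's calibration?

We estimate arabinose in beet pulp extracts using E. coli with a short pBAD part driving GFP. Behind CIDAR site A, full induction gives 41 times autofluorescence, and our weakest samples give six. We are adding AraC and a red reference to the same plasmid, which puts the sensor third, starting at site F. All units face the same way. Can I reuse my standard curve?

The detail that stands out is pBAD directly behind F, a particularly poor junction for that promoter. RNA polymerase contacts DNA upstream of the core promoter, and with short parts, a four-base scar can change output about tenfold. Identical parts therefore don't guarantee your old curve, and a translational insulator won't rescue it.

A reading of B times background becomes 1 + (B - 1)/f after an f-fold loss. Allowing tenfold, your maximum becomes five and your weakest samples become 1.5. Recalibration alone would not recover that lost margin.

If possible, leave the sensor behind A. Otherwise, avoid simply adding a spacer designed to be inert, since those give unpredictable expression, and do this:

1. Measure the sensor behind each junction you will use. If it performs adequately, skip screening. If not, take the original sensor as your target and work in the worst context, probably F.
2. Insert 36 random bases between the scar and the promoter part. Run inverse PCR with two 5'-phosphorylated primers carrying 18 degenerate bases each, digest with DpnI and blunt-ligate.
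3. Measure about two 96-well plates of clones by flow cytometry, with AraC present, both with and without arabinose. Compare geometric means with the original.
4. Pick clones that match in both states, since a bright but leaky sensor is no replacement. Retest and sequence them. If none match, change the promoter or ribosome binding site.
5. Keep spacer and promoter as one part. Consider insulating the other two promoters as well, using different spacers for any repeated promoter to limit recombination.
6. Swap the upstream junction or reorder the units, and check that expression and induction ratio hold.

Evidence covers only a few promoters on E. coli plasmids, and polymerase can reach past 36 bases. Verify the finished plasmid and run a fresh standard curve before testing extracts.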